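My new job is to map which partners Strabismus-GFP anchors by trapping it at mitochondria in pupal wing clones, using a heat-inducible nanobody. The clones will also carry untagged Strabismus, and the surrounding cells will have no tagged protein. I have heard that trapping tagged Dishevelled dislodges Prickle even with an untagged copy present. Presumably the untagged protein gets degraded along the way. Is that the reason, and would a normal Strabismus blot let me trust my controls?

Prickle leaves junctions while total untagged Dishevelled stays unchanged, so degradation isn't the explanation and a blot won't reassure me. Sudden removal may loosen complexes held by many contacts, but that is conjecture. The release also reaches untagged distal neighbors, is absent from nulls, and fades within an hour after protease cleavage. Strabismus could behave differently. I'll induce for two hours at 38°C, fix immediately and an hour later, and stain several partners inside clones and outward on each side, alongside uninduced, heat-only and nanobody-without-target wings. Only cells beyond any spread will serve as controls.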